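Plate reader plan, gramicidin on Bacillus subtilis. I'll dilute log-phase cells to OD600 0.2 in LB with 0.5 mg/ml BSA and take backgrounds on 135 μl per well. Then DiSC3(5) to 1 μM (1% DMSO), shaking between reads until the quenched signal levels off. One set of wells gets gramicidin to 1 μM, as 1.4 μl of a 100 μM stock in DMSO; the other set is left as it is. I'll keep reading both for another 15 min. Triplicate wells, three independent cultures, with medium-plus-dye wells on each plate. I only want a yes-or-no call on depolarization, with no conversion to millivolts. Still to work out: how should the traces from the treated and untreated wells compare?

I'm picturing the baseline first. DiSC3(5) accumulates in polarized cells and quenches itself, so fluorescence falls to a plateau. Gramicidin conducts monovalent cations, which LB supplies in abundance, so it should collapse the potential and release the dye.

What else differs between the wells? The treated ones receive 1.4 μl of DMSO, taking them from about 1% to 2%, while the others receive nothing. That solvent effect doesn't cancel in the comparison. To give a false yes, though, the extra 1% would have to depolarize the cells substantially or brighten the dye by an amount comparable to its release. B. subtilis generally tolerates that much DMSO over minutes, and I'd expect only a small optical shift. The added volume dilutes everything by about 1%, which is negligible against the large dequenching expected. Adding 1.4 μl of DMSO to the comparison wells would be a tidy improvement, but I doubt it would change the call.

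I also wonder about drift, since B. subtilis loses potential when short of oxygen. Both sets share the same density, timing and shaking, however, and OD600 0.2 in this small volume should stay adequately aerated if the pause for addition is brief. The untreated trace would reveal any problem. Dye binding to BSA or plastic is likewise shared, and adding gramicidin to a medium-plus-dye well would check for a direct effect of either peptide or solvent on fluorescence.

I therefore expect the treated traces to rise sharply within a few minutes and settle well above the quenched baseline, heading towards the cell-free dye level without necessarily reaching it. The untreated traces should stay low and roughly flat for the 15 minutes. That sustained separation supports a yes for depolarization, and the plan is adequate for that call.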